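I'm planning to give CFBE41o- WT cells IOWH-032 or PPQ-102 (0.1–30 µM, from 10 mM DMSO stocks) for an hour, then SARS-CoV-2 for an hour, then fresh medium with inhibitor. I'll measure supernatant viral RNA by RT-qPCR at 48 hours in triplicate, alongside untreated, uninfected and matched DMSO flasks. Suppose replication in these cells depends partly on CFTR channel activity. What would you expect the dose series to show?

Let's follow the exposure first. We add inhibitor before infection and restore it afterwards, so CFTR is inhibited through nearly all of the 48 hours. If channel activity supports replication, we should release less viral RNA, with the effect accumulating over successive cycles.

Could cell damage give us the same curve? Our top dose carries 0.3% DMSO, which is usually tolerated and is covered by the matched flasks. The compounds themselves might cause some toxicity at 30 µM, so we should check viability in treated, uninfected cells. To explain the whole trend, though, they would need to impair cells substantially at the middle doses too, which is less likely.

Could leftover inoculum hide the effect? RT-qPCR counts input genomes, but we replace the medium, and two days of productive replication should lift the controls well above that residue. It would mainly set a floor under the strongest inhibition.

So we expect a dose-dependent fall in supernatant viral RNA with both compounds, seen as rising Ct values, with about 3.3 cycles representing a tenfold drop. The lowest doses should sit near the DMSO controls, with clear reductions most likely from a few micromolar up to 30 µM. Untreated and DMSO flasks should be similar, and uninfected flasks negative. Because dependence on CFTR is partial, we expect some replication to remain, although we may not reach a plateau. The two curves need not coincide, since protein binding, solubility and cell entry all affect potency over 48 hours.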